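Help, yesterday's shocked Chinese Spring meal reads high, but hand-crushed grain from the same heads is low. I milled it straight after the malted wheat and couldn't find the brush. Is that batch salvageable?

That meal isn't salvageable for amylase testing. It almost certainly picked up malt, which is so active that a trace swamps the reading, and you can't reliably subtract it.

The experiment should be fine if you have grain left. Dismantle and vacuum the mill, wash and dry the removable parts, then grind and discard some sound wheat. Check that a known low sample reads the same milled and hand-crushed before remilling the Chinese Spring and anything else that followed the malt.

If grain is short, use a clean mortar for samples and controls alike. Pool about 20 grains if possible, since LMA varies between grains and a few could miss it. Should the clean repeat read high, check for sprouting before calling it LMA. Next time, mill the malt last.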